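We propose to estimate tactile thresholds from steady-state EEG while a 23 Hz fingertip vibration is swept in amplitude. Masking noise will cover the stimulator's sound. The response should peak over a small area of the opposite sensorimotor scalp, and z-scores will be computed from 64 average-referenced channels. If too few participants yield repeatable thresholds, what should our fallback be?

I would begin with the mismatch in scale between a small target and the large region supplying its baseline. Background that spreads somewhat beyond a target is hardly represented in a grand mean, so it escapes subtraction. Adjacent sensors carry a much better copy, which can be worth subtracting even if it contains some signal.

Here the likely background is the sensorimotor beta rhythm, which overlaps your stimulus frequency. It could obscure weak steps, push thresholds upward and persuade you to abandon a workable stimulus.

Vision offers a specific remedy. For grating responses concentrated at Oz, referencing to the mean of Oz and four neighbors acts as a Laplacian, and can give higher z-scores and more reliable contrast and orientation thresholds. Transfer to touch is uncertain, particularly if the field proves broad. Make reanalysis your first fallback: repair bad channels, map the response, and, if it is compact, subtract the mean of its peak electrode and the four around it. Read from a single electrode, and keep the new reference if z-scores and agreement between repetitions improve, however much the amplitude falls.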